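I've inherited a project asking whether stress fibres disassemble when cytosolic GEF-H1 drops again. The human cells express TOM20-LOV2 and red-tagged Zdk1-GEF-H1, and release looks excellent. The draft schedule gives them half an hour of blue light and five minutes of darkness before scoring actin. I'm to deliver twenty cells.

I can't assume the drop happens. LOV2 resets quickly, but this anchor tends to clump and may leave GEF-H1 stranded, which would mimic lasting fibres. I'll put moxBFP, bracketed by coiled-coil linkers, between TOM20 and LOV2 and allow half an hour of darkness. Roughly half may still fail, so I'll record at least forty. The evidence is narrow, so I'll pilot first. For each cell, I'll divide the cytosolic signal's bleach-corrected fall by its earlier rise, score actin only where that approaches one and mitochondria refill, and report the rest as exclusions.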